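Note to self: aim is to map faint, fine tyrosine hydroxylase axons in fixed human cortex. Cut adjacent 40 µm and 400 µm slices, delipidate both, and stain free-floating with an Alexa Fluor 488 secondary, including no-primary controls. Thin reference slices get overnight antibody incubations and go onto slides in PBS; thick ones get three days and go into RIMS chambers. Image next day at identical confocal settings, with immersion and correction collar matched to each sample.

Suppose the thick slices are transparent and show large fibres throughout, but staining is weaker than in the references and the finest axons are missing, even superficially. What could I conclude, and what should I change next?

The loss of fine axons even near the surface is the detail I keep returning to. Poor antibody penetration should leave a well-stained rim and a weak core, while scattering and spherical aberration should worsen with depth. Large fibres throughout show that some antibody reached the centre, and the transparency and matched optics further weaken a purely depth-related explanation. Longer incubation or more clearing is therefore poorly motivated.

Both sets were delipidated, so that step alone is an unlikely cause, and adjacent slices should have similar innervation. The no-primary controls identify autofluorescence and nonspecific secondary binding, but cannot reveal lost specific signal.

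Thickness, however, changes together with mounting medium. The references sit overnight in PBS and the thick slices in RIMS, usually a concentrated iohexol solution. A medium can make tissue transparent while reducing a dye's brightness or the retention of antibody label, and identical confocal settings do not correct for that. If it happens with this Alexa Fluor 488 stain, faint axons would sink into the considerable green autofluorescence of human cortex at every depth, while large fibres would survive. That fits, although it remains a risk rather than a diagnosis. Ten times as much tissue could also deplete the antibody, and a thick slice contributes more background.

I therefore could not conclude that the axons are absent or that thick-slice staining has failed. The cheapest way to separate the explanations uses thin slices in which fine axons are already visible.

Before altering the staining, I would image marked fields in two references, move one into the same RIMS batch, keep the other in PBS as a bleaching and storage control, and reimage the next day with appropriately matched optics. If fine axons lose contrast only in RIMS, I would change the mounting medium, choosing a replacement that preserves them in the same comparison. If they persist, I would keep RIMS and increase the antibody supply per thick slice.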